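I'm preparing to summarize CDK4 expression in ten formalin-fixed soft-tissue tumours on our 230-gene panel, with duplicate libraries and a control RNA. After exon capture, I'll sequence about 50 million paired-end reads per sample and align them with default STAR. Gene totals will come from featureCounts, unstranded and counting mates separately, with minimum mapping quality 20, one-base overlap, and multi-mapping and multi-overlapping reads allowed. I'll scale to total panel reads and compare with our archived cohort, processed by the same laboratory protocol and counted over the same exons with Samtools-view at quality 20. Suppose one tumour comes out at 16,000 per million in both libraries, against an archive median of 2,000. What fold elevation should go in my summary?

My first question is whether the two counters measure the same thing. Samtools counts overlapping alignments, treating mates separately and ignoring strand, and these featureCounts settings mirror that. Allowing multi-mappers looks like a difference, but default STAR gives them mapping qualities of 3 or less, so both methods discard them at 20. Junction reads could be counted twice if the archive summed separate exon queries, but that would also inflate the panel total and partly cancel. I would expect a modest shift at most, far short of eightfold. The archive also shares the laboratory protocol, so fragmentation and capture biases should largely cancel.

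Scaling to panel totals assumes that a few genes do not dominate the denominator, which I should question in tumours with amplifications. Here CDK4 rises from 0.2% to only 1.6% of reads. Co-amplified genes such as MDM2 would have to add roughly a quarter to the total to turn a true tenfold rise into eightfold, and nothing given suggests that.

Dividing 16,000 by 2,000, I would report CDK4 expression as about eightfold above the archive median, or a log2 ratio of 3, normalised to total panel reads and concordant in both libraries.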